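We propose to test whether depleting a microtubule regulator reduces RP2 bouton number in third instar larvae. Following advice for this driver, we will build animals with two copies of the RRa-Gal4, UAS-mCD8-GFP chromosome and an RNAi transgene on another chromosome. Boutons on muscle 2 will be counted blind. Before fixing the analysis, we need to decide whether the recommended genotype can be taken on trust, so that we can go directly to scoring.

The genotype is the right starting point, but we will validate it before scoring. One copy of this chromosome labels essentially only aCC in third instars, and two copies add RP2. However, results differ between labs, and two copies are only a first thing to try for knockdown, since the extra chromosome may improve visibility alone.

**Labeling.** We will rear one-copy and two-copy larvae in parallel vials under the study's conditions. Third instars will be stained for GFP and HRP and imaged at identical settings. For each larva, we will record the fraction of hemisegments with labeled RP2 terminals on muscles 2, 9 and 10, using aCC on muscle 1 as the positive control.

- If RP2 appears mainly with two copies, we will retain homozygotes.
- If it also appears with one, either genotype can label it, and we will not describe outcrosses as aCC-only.
- If it appears with neither while aCC is labeled, homozygosity is insufficient, and we will seek another driver.

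**Knockdown.** This check determines what a negative result can mean. In the final experimental genotype, we will measure the target protein or transcript in identified RP2 cell bodies and compare it with controls. Bright GFP will not count as evidence of depletion. If the target is not reduced, we will report that the manipulation failed and revise it before counting boutons.

**Comparison.** Controls will carry the same two driver-GFP chromosomes without the RNAi. We will average counts within each larva and compare genotypes with the larva as the unit. One-copy RNAi animals will not serve as untargeted controls, because their RP2 may express weakly or have been affected earlier in development.

**Decision.** Blind scoring will begin when both labeling and depletion are confirmed. We will then interpret the bouton counts, changed or unchanged, as the effect of that degree of knockdown in RP2.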